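What do my repeats actually repeat? I've been reading about messenger RNA tails. Sequencing after ligation and PCR can show abundant uridine at the first tail position, where other methods find little. Nobody knows why, and extra reads simply inherit any bias in their library.

Polymer particles are similar. Batches made on one magnetic stirrer match in size, while another model at the same setting can give a different size, possibly through its motor or magnetic coupling. In each, agreement conceals dependence on something shared.

Now for my own job.

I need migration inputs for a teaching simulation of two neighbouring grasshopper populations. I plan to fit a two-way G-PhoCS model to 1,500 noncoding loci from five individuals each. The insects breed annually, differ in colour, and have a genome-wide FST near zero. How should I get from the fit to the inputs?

Any single fit offers thousands of samples descended from one start, and samples with a common origin can agree too well. My chain would be the library or the stirrer, and I might build an accidental asymmetry into every simulation. Keeping one stirrer rescues a formulation comparison, but keeping one seed would merely reproduce my accident.

That FST suggests more than one effective migrant per generation (Nm). There, G-PhoCS can change both magnitude and direction between runs, probably because the populations are almost one breeding pool. I'll run three seeds and convert each separately: Nm(A to B) = M(A to B) × θ(B)/4. If either direction exceeds about 1, I'll record "high gene flow, direction unresolved" and explore a range of inputs, unless the runs agree and matched simulations recover known directions.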